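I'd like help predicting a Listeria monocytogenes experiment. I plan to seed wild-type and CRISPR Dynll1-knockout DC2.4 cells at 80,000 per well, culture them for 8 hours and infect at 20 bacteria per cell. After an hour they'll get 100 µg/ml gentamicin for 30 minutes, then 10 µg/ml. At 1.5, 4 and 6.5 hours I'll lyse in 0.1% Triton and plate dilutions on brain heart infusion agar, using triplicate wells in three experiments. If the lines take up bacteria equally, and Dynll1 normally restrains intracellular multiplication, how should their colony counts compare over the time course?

A bacterium added to these wells meets cells that have had eight hours to attach, with little time for different growth rates to separate their numbers. During the first hour it is engulfed and may begin escaping the vacuole using listeriolysin O. Gentamicin then kills bacteria left outside. At 1.5 hours, the survivors have had little opportunity to divide, so counts mainly reflect uptake. Once in the cytosol, they double roughly every 40 to 60 minutes, leaving time for several generations before the last harvest.

Their shelter lasts only while the host membrane stays intact. If the cell dies, gentamicin reaches them, and if it detaches, they may be washed away. Greater death among knockouts could therefore hide faster multiplication, while greater wild-type death could exaggerate it. To erase a threefold advantage, however, knockout wells would have to lose about two-thirds of their infected cells beyond any loss in the wild type. Some death is plausible at 20 bacteria per cell, particularly late, but Listeria generally preserves its host during early cytosolic growth, and nothing given suggests so large a difference. Lactate dehydrogenase release and adherent cell counts in parallel wells would reveal one.

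The bacterium might also encounter gentamicin taken up by pinocytosis. The strong pulse is brief, the maintenance dose is low, and the cytosol is largely protected, so this is unlikely to separate the lines. Brief lysis in 0.1% Triton followed by dilution is well tolerated, allowing the bacteria to reach the agar alive.

Counts should be similar at 1.5 hours, higher in the Dynll1 knockout by 4 hours, and probably further apart at 6.5 hours. Both lines will probably show increasing counts, with a steeper rise in the knockout. The size of the gap cannot be predicted from the premise, and it is best expressed as fold growth over each line's own 1.5-hour count.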